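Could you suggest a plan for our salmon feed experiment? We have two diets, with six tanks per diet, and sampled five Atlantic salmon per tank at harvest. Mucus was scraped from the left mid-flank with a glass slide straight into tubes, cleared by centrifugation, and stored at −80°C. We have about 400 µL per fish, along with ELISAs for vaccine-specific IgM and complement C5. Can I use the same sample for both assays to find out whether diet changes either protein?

Yes, one sample can serve both assays. Separate collection materials become a concern when mucus is soaked into wipes, gauze or cotton, which can retain particular proteins and make them read low. Your mucus went from a slide directly into a tube and never touched an absorbent. There is no absorbent loss to measure, so proceed with ordinary ELISAs.

1. Thaw the samples on ice, mix them gently, and divide each into portions for the two assays. This avoids repeated freezing and thawing. Note any sample with visible blood, since blood carries both proteins.

2. Run a short dilution series on a few samples from each diet, starting at 1:2 for IgM. Choose dilutions that fall within each assay's working range.

3. Balance diets and tanks across plates. Run samples in duplicate, and include blanks, negative controls, a standard or reference dilution curve, and a shared mucus sample on every plate.

4. Check that the IgM signal exceeds the negative control mean by three standard deviations. If most samples fail, consider an amplified ELISA.

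5. Read concentrations from the curves and multiply by the dilution factors. Use relative units if your IgM reference has no assigned concentration. Repeat samples whose duplicates disagree or whose readings exceed the curve, and flag those below detection instead of entering zero.

6. Average the fish within each tank, using log concentrations if the values are skewed. Compare the six tank means per diet with a two-sample t-test for each protein. The tank is your replicate because the feed was given to whole tanks.

7. Report each diet difference with its confidence interval, and state that the values describe scraped mid-flank mucus at harvest. Sampling position can affect IgM readings, but you held it constant, so the diets can be compared directly.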